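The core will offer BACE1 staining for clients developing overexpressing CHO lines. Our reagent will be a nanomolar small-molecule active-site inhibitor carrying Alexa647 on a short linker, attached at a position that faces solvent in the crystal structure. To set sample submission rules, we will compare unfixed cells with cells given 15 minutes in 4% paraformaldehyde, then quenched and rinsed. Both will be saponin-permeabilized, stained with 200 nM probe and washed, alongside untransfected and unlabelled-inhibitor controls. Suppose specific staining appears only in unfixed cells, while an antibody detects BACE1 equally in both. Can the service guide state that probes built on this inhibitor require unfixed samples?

We can start with what the comparison rules out. Equal antibody staining argues against loss of BACE1 from the fixed cells. The untransfected and competition controls tie the unfixed signal to the inhibitor's site on BACE1. Both samples get saponin, so poor membrane permeability is an unlikely explanation, and quenching and rinsing leave little formaldehyde to attack the probe. We can therefore accept that this fixation prevents useful staining with this conjugate.

To extend that to every probe built on the inhibitor, we would need fixation to have stopped the inhibitor itself from binding. That is plausible, since formaldehyde could modify residues around the cleft or immobilize the flap over it while sparing an antibody epitope.

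But our reagent also carries a bulky, highly charged dye on a short tether. Crosslinks near the mouth of the cleft, or to neighbouring proteins, could leave room for the inhibitor while excluding the dye. Does the solvent-facing attachment dispose of that? It shows that there is an exit route in the unmodified protein, as our unfixed staining confirms. It cannot show that the route stays open in a crosslinked cell. If the obstruction is there, a longer linker or smaller label might restore staining.

We might hope the unlabelled inhibitor would separate these explanations, but we only detect its binding as a loss of probe signal. In fixed cells there is no specific signal to lose, so that control looks the same whether the inhibitor binds or not. Both explanations predict all of our results, yet they disagree about other probes.

Fortunately, we can set submission rules without settling the mechanism, because we are offering only one reagent. The broad statement risks ruling out probes that would work, so we should limit the guide to what we tested: “Submit unfixed cells for staining with our Alexa647 conjugate, which gave no specific signal after 15 minutes in 4% paraformaldehyde.”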